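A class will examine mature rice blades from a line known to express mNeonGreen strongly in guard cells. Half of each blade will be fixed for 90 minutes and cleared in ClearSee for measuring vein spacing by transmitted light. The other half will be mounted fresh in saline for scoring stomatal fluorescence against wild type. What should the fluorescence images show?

A sensitive label and an extracting bath appear in one plan, a pairing that often produces false negatives because extraction can remove more than intended. In rice blades, mNeonGreen survives ClearSee poorly even after scraping or overnight fixation. By contrast, mClover3 is preserved by scraping and three hours of fixation, and mKOκ by 1.5 hours alone.

For that loss to occur, however, the scored tissue must pass through the treatment. These stomata never do, and the cleared half supplies only anatomy. Guard cells also lie at the surface, where scattering is slight.

The class should therefore expect bright guard cells. They should keep the fresh pieces wet, mount them as planned, set the background with wild type, and score every leaf at the same settings.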